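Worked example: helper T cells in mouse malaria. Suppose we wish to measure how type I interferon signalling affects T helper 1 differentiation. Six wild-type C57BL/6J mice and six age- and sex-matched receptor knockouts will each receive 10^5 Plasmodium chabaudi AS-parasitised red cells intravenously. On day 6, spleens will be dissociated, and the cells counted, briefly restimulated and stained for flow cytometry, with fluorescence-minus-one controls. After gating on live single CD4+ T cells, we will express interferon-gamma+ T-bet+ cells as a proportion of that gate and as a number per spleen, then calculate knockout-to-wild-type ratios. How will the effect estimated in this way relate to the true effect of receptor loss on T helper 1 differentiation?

I'll start with rough numbers. An infected spleen on day 6 might hold 200 million leukocytes, including 20 to 30 million CD4 T cells. If 10 to 20% of those are double positive, I have several million Th1 cells, and acquiring 50,000 CD4 events gives me thousands of positives. Detection is not limiting, and the proportion has room to rise or fall. Parasitaemia is normally still climbing, so I am sampling an expanding response.

My first worry is that larger knockout spleens could inflate the count without any change in differentiation. The per-spleen ratio equals the frequency ratio multiplied by the ratio of total CD4 cells. To mimic a doubling, knockouts would need twice as many CD4 cells, whereas a 20% excess would give only 1.2-fold. Extra erythroid or myeloid cells would cancel out when I multiply the total count by the fraction in my gate. More importantly, a general increase would leave the proportion within the CD4 gate unchanged, so the two planned readouts already expose this possibility.

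I also wonder whether restimulation could erase or create a difference. A few hours is enough for primed cells to accumulate interferon-gamma, but naive cells need days to become Th1 cells, so even a saturating stimulus mostly reveals existing commitment. Requiring T-bet reinforces that. Some effectors will die or fail to respond, but recovering, say, 70% in both genotypes leaves the ratio essentially intact. I see no strong reason for a large difference in recovery between them.

I therefore expect the ratios to track the true effect in direction and approximate size, so a true doubling should read as about twofold. The proportion measures Th1 skewing, and the count measures total Th1 output. Both describe the net day 6 effect of losing the receptor throughout the mouse, including effects through other cells.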